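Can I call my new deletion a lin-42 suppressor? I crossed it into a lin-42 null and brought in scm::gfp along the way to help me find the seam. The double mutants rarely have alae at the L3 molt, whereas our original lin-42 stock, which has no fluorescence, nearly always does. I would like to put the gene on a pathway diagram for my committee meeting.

Best answer: Not yet, because scm::gfp alone can take lin-42 nulls from nearly all having early alae to almost none. Rebuild the double without it, then score it by DIC beside the unmarked single mutant, equally fed and staged. Compare both any alae and complete alae using Fisher's exact test.

Multicopy hypodermal reporters differ: mlt-10::gfp also suppresses strongly, while elt-5::his-24::mCherry apparently does not. This is known for only one null allele, so compare your mutant with and without a given reporter before sharing a baseline between strains.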